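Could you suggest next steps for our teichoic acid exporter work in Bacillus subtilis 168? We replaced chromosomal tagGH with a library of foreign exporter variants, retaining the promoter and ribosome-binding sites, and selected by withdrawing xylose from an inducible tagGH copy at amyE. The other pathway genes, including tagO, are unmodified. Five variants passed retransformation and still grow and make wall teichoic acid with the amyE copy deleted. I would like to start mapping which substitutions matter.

Go ahead with the mapping. Hits need retesting at native expression when they were selected with an inducible initiating enzyme, which can let weak exporters survive. Your xylose switch controlled only the spare exporter. TagO was natively regulated, and the variants had normal gene dosage, so these five already work in the relevant background.

Sequence them, rebuild each substitution alone, and revert each one in its original variant. Construct these with xylose present, then compare growth without it and teichoic acid per cell mass, using TagGH and the unmutated foreign exporter as controls.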